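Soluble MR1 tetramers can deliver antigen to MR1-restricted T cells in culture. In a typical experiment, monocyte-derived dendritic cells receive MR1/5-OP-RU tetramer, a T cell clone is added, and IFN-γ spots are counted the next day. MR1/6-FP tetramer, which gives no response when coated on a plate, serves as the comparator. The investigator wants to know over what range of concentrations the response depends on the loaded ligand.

Drawing the control as a flat line can overstate ligand specificity at high doses. Plate-bound tetramer tests direct recognition, whereas dendritic cells take up the reagent, and in their presence concentrated MR1/6-FP can activate a clone. Titrate both tetramers at matched concentrations with dendritic cells included, from well below 0.1 pM to your highest intended dose. Compare each 6-FP dose with wells containing both cell types but no tetramer. Work where 5-OP-RU responds without saturating and 6-FP stays at background. The unexplained upturn is known from one clone, so locate any onset yourself.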